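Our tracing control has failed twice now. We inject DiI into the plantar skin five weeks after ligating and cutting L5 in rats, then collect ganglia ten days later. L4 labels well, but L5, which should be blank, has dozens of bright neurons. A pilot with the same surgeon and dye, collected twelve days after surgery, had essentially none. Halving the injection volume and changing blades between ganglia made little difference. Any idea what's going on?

Most likely L5 has regenerated and the labeling is real. Axons can emerge just proximal to an intact ligature, bypass it and reach the paw in three to four weeks, which fits your blank early pilot.

1. Under a dissecting microscope, inspect the ventral side of the ligature for a translucent or white bridge and stain it for neurofilament or GAP43.
2. In two or three rats, recut L5 and all regrowth at the old injury just before injecting. Loss of labeling confirms transport through that nerve.
3. If labeling persists, verify ganglion levels by tracing from the sciatic, and check an uninjected injured ganglion for autofluorescence.

Incomplete transection is less likely given the pilot, and your changes argue against spread or carryover. For a blank control, use the fresh recut or trace early. For lasting denervation, try resecting several millimeters and capping the stump, and verify at harvest.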